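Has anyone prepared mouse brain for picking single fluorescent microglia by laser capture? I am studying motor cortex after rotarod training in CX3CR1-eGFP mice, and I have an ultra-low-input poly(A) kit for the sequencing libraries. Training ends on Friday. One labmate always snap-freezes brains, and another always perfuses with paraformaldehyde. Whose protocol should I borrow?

I would borrow neither. Snap-freezing alone usually makes the green cells hard to find, and paraformaldehyde sacrifices RNA that you cannot spare. Bright eGFP remains usable without crosslinking when you treat the brain with sucrose first. Decide before Friday, because this does not extend to brains already frozen without it.

Run 20 ml of PBS through each mouse, then 20 ml of PBS containing 20% sucrose. Put the brain in PBS containing 30% sucrose in the fridge overnight. That wait sounds risky, but RNA integrity numbers can still exceed 8. Freeze in isopentane at −40 °C and keep at −80 °C for a day or more.

Section at 8 µm and −25 °C. Dehydrate frozen slides in ethanol (70%, 95%, 100% and 100%, a minute each) and xylene (twice, five minutes each), then vacuum-dry for at least an hour. Collect with a roughly 7.5-µm infrared spot. About 400 cells per sample will suit column extraction and your kit.

Support comes from a single lab, so test a dried slide for visible cells and its remaining tissue for intact RNA.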